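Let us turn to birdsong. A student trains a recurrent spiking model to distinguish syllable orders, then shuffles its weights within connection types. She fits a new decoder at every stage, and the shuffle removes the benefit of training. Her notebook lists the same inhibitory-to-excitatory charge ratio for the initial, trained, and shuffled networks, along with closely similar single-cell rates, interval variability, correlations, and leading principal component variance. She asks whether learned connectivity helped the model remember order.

Before answering, ask what else a shuffle could have done. Sometimes learning strengthens inhibition and thereby moves a circuit into a state that is easier to decode. It also tailors that inhibition to individual cells. Mix up those weights, and some cells can fire out of control. Performance then collapses even though an untrained random circuit, given the final balance, might have done nearly as well as the trained one. In that case, you must build that circuit and test it.

Now look at her notebook. The ratio never moved. To match it, she would multiply the initial inhibitory weights by one, and she already has that baseline. Nor did shuffling push the cells into a different firing regime. What it removed was the arrangement, and the benefit went with it.

So she should proceed with the ordinary analysis. She repeats the shuffle across seeds, measures trained minus shuffled accuracy on held-out songs, and gives an interval. If the gap holds, she can say that learned connectivity contributes to this model's memory for syllable order.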